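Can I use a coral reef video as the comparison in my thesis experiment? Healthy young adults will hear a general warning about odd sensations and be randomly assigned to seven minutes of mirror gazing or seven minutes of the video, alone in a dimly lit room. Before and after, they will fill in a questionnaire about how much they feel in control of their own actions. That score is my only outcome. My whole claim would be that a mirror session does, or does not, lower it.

Yes, the reef video suits that question.

Nature footage causes trouble when the comparison is meant to be free of dissociation. Watched alone in low light, it increases depersonalization/derealization in average and high trait dissociators, and absorption whatever the trait level. The control then climbs along with the mirror arm and can mask its effect.

Your outcome, though, is self-reported agency, which video does not detectably lower. You also aren't claiming that dissociation is responsible for any drop, so you don't need the arms to differ in it. Swapping the video for an article could make your comparison worse, because reading can reduce self-reported agency in high dissociators.

Keep the room, lighting, instructions and duration identical across arms. Subtract each participant's first agency score from their second, then compare the average change between groups, with a confidence interval. If the mirror group falls reliably further, conclude that the mirror session lowers self-reported agency relative to watching the video. Go ahead with the design you have.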